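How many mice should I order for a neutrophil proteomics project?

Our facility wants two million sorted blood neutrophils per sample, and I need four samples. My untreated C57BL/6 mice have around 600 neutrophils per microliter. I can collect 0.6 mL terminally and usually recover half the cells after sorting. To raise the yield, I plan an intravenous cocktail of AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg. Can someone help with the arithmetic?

Your order depends first on replacing the cocktail. Given simultaneously, those doses can kill even wild-type mice quickly, so you could lose donors before collection. The same amounts have been tolerated with AMD3100 leading by 20 minutes.

1. Write two separate injections into your animal protocol. Give AMD3100, let 20 minutes pass, and then give CXCL1 intravenously. Do not assume that a shorter wait or the reverse order is equivalent.
2. Rehearse with a few mice, using your intended routes and previously agreed humane endpoints. Monitor them continuously once CXCL1 is in. If they show distress, stop and reassess dose, route and interval. This check matters because the evidence is scant and other labs have had mixed outcomes. It mostly concerns irradiated, marrow-reconstituted males, leaving the risk in unirradiated mice unquantified.
3. Add vehicle and single-drug animals to the pilot, all receiving two injections on the same timetable. Call the second injection time zero.
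4. Count neutrophils in small samples taken before dosing and at one, two and three hours. Record absolute counts and divide each by the animal's own baseline. Choose the peak for harvesting, and confirm that the pair outperforms both single drugs.
5. Estimate yield as baseline count × fold rise × blood volume × recovery. Either drug gives roughly eightfold, and the spaced pair gives about 10- to 14-fold because the effects roughly add. At the cautious end, 600 cells/µL × 10 × 600 µL × 0.5 is 1.8 million cells per mouse.
6. Divide the cells needed per sample by that yield and round up. You need two donors per sample, or eight mice, plus the pilot animals. Revise this using your measured peak before placing the main order.

If the project does not require these particular drugs, consider KRH3955 at 2.5 mg/kg intravenously. This CXCR4 antagonist mobilizes neutrophils without CXCL1, though you would need to measure its yield separately.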